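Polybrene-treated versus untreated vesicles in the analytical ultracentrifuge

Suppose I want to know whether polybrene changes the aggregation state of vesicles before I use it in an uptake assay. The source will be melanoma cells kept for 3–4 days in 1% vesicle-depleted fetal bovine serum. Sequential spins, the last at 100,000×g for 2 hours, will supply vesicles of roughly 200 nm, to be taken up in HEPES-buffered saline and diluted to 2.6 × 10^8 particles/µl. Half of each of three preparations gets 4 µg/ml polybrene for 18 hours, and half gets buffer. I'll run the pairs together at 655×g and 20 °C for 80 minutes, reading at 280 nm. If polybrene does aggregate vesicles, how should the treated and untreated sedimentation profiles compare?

At 280 nm I would be seeing protein absorbance plus considerable scattering from the vesicles, while polybrene contributes essentially nothing. First I want to know whether vesicles move at such a low speed. Assuming a density of 1.10–1.15 g/ml, a 200 nm vesicle sediments at roughly 2,000–3,000 S and travels about 6–10 mm in 80 minutes, which suits the cell well.

Could serum protein carried through the pelleting imitate aggregation? Free albumin would move only about 0.01 mm, so it supplies a stationary background. Polybrene would have to assemble it into complexes over 100 nm across, in amounts rivalling the vesicle signal. That seems unlikely with 4 µg/ml polymer in saline and a concentrated, strongly scattering vesicle suspension. A polymer coat alone would also add too little mass to matter much. Without aggregation, I would therefore expect nearly overlapping profiles.

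Could real aggregates escape notice? Micron-sized clumps could pellet within minutes, leaving the remaining material looking normal. Because clustering also changes scattering, I would scan early and avoid reading signal as mass.

If polybrene aggregates the vesicles, I expect the treated half of each pair to sediment faster, with a boundary that moves outward sooner, probably broadens, and gives a distribution shifted or tailing towards higher sedimentation coefficients. Doublets should run roughly 1.4–1.6 times as fast as single vesicles, and larger clusters should cause an early drop in the plateau. The untreated half should retain its slower boundary, already somewhat broad from the natural spread of sizes.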